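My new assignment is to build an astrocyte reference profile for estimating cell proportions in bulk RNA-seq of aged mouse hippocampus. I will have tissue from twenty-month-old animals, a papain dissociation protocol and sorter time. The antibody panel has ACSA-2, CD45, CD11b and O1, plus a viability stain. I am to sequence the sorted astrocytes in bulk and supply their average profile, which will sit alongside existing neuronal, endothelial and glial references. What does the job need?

Above all, it needs a profile that doesn't resemble the other references for the wrong reason. If mine contains neuronal and vascular RNA, the model could assign some of those cells' signal to astrocytes.

The hippocampus is small, so I'm tempted to take every ACSA-2-positive event. But in papain-dissociated adult whole brain, adding intermediate events to the high ones raises both neuronal and endothelial markers, even with my exclusions. I can't argue that old neurons won't survive anyway, because I'll sequence whatever RNA lands in the tube. The effect isn't established for hippocampus at this age, so I need to see it in my own material.

I'll begin with live singlets negative for CD45, CD11b and O1, since myeloid cells and mature oligodendrocytes can both pick up ACSA-2 staining. Then I'll draw separate high and intermediate gates and see whether their forward and side scatter differ.

Next comes a pilot with high-only, high-plus-intermediate and unsorted samples. I'll run qPCR for astrocyte, neuronal and endothelial markers and log the yields. The intermediate events might include real astrocytes, and I don't know what dropping them costs. If neither sort depletes the contaminants well, I'll go back to the preparation and gates.

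For the libraries, I'll hold the collection criteria constant across animals. I'll compare log2 transcripts per million for Aldh1l1, Slc1a2 and Aqp4 with Tubb3, Dcx and Reln for neurons and Pecam1 and Tie1 for endothelium. Dcx and Reln miss many neurons, so I'll add Snap25 and Syt1, although I have no established level to expect for them. High-only adult sorts retain traces of neuronal and endothelial markers, so I won't demand zeros.

My decision is to build the reference from high cells alone, provided the pilot supports that, and to hand it over only after confirming that both unwanted signals are low.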